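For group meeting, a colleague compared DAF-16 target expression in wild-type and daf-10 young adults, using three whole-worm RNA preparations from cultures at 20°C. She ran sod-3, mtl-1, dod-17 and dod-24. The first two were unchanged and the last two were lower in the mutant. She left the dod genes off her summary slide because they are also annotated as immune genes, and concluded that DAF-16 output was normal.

Put dod-17 and dod-24 back on the slide, and use genetics to find out why they fell. Both are DAF-16-repressed targets, the class that makes up most of the DAF-16-like response in young daf-10 adults. Unchanged sod-3 and mtl-1 are expected in this mutant despite its daf-16-dependent longevity. Removing the less specific genes therefore removed the likely signal.

She should extend the repressed set with C32H11.4, ZK6.11, T19D12.4 and T24B8.5, try sodh-1 in the induced set, and display a separate mean −ΔΔCt for each set.

Her concern about other regulators is reasonable. To address it, she should grow six strains on one batch of bacteria: wild type, a daf-16 null and a daf-12 null, each with and without the daf-10 mutation. A decrease counts as DAF-16-dependent when it narrows in the daf-16 background and the two-way ANOVA interaction on ΔCt is significant. That check matters because the existing link between these transcripts and DAF-16 in daf-10 is indirect. Meanwhile, the slide should say that the pattern is consistent with activation.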